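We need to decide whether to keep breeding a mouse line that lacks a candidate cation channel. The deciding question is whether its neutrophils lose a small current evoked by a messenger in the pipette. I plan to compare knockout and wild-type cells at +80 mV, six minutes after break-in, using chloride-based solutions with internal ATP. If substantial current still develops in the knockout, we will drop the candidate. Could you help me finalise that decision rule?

As written, the rule could make you discard the right gene. Dialysed neutrophils acquire a swelling-activated anion current well within six minutes, even in a somewhat hypertonic bath. A knockout lacking your entire cation current could therefore still show plenty of outward current.

Your messenger requires dialysis, so replace bath chloride and most internal chloride with gluconate, at a pipette ionic strength of 154 mM. Gluconate is only about six times less permeant, so add 100 µM NPPB externally. NPPB inhibits the current in chloride, although the case for it in gluconate is experience alone. Establish in wild-type cells that it spares the messenger response.

Check both genotypes for six minutes with permeant cations replaced by NMDG, at matched osmolarity and ionic strength, plus 100 µM free zinc. If appreciable growth persists with NPPB, move to perforated patch and an external stimulus.

Keep the colony until that background is negligible. Then compare stimulated with unstimulated cells in each genotype, and base the breeding decision on that difference.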